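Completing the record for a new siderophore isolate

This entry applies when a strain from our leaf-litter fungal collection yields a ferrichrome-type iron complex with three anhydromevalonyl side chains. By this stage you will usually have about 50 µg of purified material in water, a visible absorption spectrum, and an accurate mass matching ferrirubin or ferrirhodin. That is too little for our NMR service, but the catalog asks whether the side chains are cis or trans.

1. Strip the iron from an aliquot using excess 8-hydroxyquinoline for 30 minutes at 60 °C. This step matters most, because the intact complexes give similar fragments. Reserve the remainder, as these are milligram-scale conditions.

2. Perform five chloroform extractions and desalt the retained water phase on C18 to clear reagent and salts.

3. Confirm a 52.91 Da decrease by positive electrospray, and isolate m/z 958.47. The rule applies to the protonated ligand.

4. Apply roughly 35% normalized collision energy in the ion trap, then vary it to exclude an effect of one setting.

5. Record trans for a rich spectrum with strong internal hydroxyornithine loss (130.074 Da), which leaves every acyl group attached. Record cis when one to three acyl losses (112.052 Da each) dominate a sparse spectrum.

6. Verify any 130 Da loss, preferably near 100,000 resolving power, because cis weakly loses acyl plus water (130.063 Da).

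7. Write "assigned by MS/MS" and obtain standards for intermediate patterns, since the evidence is narrow and does not cover mixed cis/trans molecules.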